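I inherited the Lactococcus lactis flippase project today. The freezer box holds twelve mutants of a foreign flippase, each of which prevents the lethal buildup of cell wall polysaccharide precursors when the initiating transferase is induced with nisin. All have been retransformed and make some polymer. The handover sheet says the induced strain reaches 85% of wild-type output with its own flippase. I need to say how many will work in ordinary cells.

I am tempted to think they need only cover another fifteen percentage points. But that number belongs to the native flippase. It tells me nothing reliable about the extra load on a barely adequate mutant, and most of mine might fail.

I need cells with native transferase control and an inducible backup of the native flippase. I will install all twelve individually at the flippase locus with the backup on, then compare colony counts and sizes with it on and off. For now, my answer is that the number is unknown.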